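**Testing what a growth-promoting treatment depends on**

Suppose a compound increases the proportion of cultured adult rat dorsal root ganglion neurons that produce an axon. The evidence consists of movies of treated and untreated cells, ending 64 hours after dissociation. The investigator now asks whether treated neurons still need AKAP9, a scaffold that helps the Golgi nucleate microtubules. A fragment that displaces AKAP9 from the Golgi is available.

A perturbation must leave cells healthy for as long as they are observed. The displacing fragment meets this requirement for staining at 24 hours or brief EB3 comet movies near 36 hours. Over longer periods it reduces viability, so a compound could appear to lose its effect merely because the neurons are dying.

The appropriate tool is CRISPR knockout. Although existing protein must turn over, delivery before plating lowers AKAP9 by 48 hours and prevents most untreated neurons from initiating through 64 hours.

Nucleofect fresh cells with membrane GFP plus BFP-marked Cas9 carrying either an AKAP9 guide or a non-targeting guide. Split each group between compound and vehicle, and record every 10–20 minutes from 24 hours onward. For each animal, express blind-scored initiations as a fraction of viable marked neurons that began without axons. Tabulate deaths separately, since the comparison requires similar survival.

Evidence for the depletion timing is limited, so verify it by staining parallel dishes at 48 hours, with and without compound.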